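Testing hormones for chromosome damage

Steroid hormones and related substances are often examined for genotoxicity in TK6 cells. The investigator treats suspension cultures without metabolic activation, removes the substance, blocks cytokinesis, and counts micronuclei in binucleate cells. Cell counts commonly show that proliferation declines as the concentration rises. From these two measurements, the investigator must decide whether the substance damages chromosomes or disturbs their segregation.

The decision can depend chiefly on how long the substance is present. Conventional treatment ends at about 24 hours, when oestradiol may have caused substantial arrest but no detectable rise in micronuclei, even after recovery. Exposure for 48 hours can reveal the effect. The proposed reason, which remains unconfirmed, is that delayed cells take longer to undergo mitosis in the compound's presence. Incubation in clean medium is therefore no replacement for continued treatment.

A suitable design has three concurrent arms, exposed for 4, 23 and 48 hours, each with time-matched controls. The shortest is retained for substances that act most strongly in brief, high doses. Cultures are established at 100,000 cells/mL one day beforehand and held below one million cells/mL by recorded dilutions. After washout, every arm receives cytochalasin B for the first time, at 4.5 µg/mL, and is harvested 23 hours later.

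Cytotoxicity is determined from dilution-corrected counts of parallel, unblocked cultures:

Population doublings (PD) = log2(final count/initial count)

Relative population doubling = 100 × treated PD/control PD

The highest concentration in each arm should give a value near 50%. For oestradiol, a narrow series ending around 75 µM is a reasonable start for both longer arms. Other substances may require a reduction of more than tenfold as exposure lengthens.

A positive response is statistically significant, related to concentration, outside historical control limits and obtained at acceptable toxicity, preferably in three independent experiments. One arm suffices, and its duration is reported. A negative conclusion without activation requires all three arms to be valid and negative. It should be checked against p21 expression or cell cycle distribution at the close of exposure, since marked arrest calls the timing into question without establishing genotoxicity.

The evidence for this design is slender, and its use beyond oestradiol is precautionary. The longest arm exceeds the standard 1.5–2 cell cycles and needs regulatory justification. It is superfluous once a shorter exposure is clearly positive.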